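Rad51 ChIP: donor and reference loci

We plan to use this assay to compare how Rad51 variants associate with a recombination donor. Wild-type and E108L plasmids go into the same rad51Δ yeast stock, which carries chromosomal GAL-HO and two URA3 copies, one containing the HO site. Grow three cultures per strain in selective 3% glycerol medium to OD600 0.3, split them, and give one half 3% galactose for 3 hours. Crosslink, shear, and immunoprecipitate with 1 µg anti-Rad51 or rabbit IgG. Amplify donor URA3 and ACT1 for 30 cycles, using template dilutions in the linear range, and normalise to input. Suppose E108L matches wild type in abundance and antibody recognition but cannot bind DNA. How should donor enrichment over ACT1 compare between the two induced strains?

Donor signal arises when Rad51 coats the resected HO break and that filament pairs with the intact URA3 copy. A protein unable to bind DNA cannot form the filament, and the rad51Δ background supplies no wild-type protein to carry it there. With abundance and antibody recognition matched, the remaining question is whether anything else separates the strains.

One possibility is poorer cutting in the mutant, since fewer breaks would also mean less donor signal. However, both strains come from one stock with the same chromosomal GAL-HO, both are grown in non-repressing glycerol, and both receive the same three hours of galactose. Rad51 acts after cleavage and is not needed for it. Cutting would have to fail almost completely in one strain to mimic a loss of recruitment, and nothing here suggests that. Failure to repair would, if anything, leave more breaks outstanding in the mutant.

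The ACT1 reference might also behave differently, because wild-type Rad51 can associate weakly with undamaged chromatin whereas E108L cannot. That contribution would not cancel exactly, but it would raise the wild-type denominator and understate the contrast. It would have to rival the targeted donor signal to erase the difference, which is unlikely. In the mutant, both loci should yield only background, so their input-normalised ratio should be near one, although noisy. The IgG and uninduced samples define that baseline.

Induced wild type should therefore show clear donor enrichment over ACT1, while induced E108L should show little or none, with a ratio of about one and close to its uninduced value. The size of the wild-type enrichment cannot be predicted from these details. With the donor amplicon specific to the uncut copy, the difference can be read as loss of donor association, as expected from the DNA-binding defect.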